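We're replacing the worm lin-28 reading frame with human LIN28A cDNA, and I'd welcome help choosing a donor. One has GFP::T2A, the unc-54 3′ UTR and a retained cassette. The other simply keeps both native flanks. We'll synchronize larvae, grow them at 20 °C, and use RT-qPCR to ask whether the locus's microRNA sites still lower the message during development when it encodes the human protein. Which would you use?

A human cDNA between worm flanks does give me pause, because a transcribed replacement can still supply too little function. PTEN placed that way at daf-18 acts like a null, possibly from low protein, whereas a layout like your first one rescues. That layout is a sensible starting point when the aim is to get protein activity and the native 3′ UTR is dispensable.

Your question, however, is about microRNA sites, and those lie in the lin-28 3′ UTR. Ending the transcript with unc-54 sequence would remove the very regulation you want to measure. You are also following RNA, so you won't be judging the human protein by whether it rescues. Take the second donor, keep both native flanks, and run the time course as planned.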